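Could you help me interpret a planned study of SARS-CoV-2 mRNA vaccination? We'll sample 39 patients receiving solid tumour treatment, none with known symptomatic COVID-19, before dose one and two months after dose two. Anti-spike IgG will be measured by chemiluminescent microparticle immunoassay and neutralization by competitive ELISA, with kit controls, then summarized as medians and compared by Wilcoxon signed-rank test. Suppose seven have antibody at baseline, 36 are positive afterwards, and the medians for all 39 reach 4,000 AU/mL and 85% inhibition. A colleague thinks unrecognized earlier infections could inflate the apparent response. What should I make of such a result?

The seven patients with antibody at baseline stand out. They were probably infected without knowing it, and primed people often reach much higher levels after vaccination, so your colleague's mechanism is reasonable. However, they are only 18% of the cohort, and you are reporting medians, which depend on rank and are unaffected by how extreme the top values are.

Suppose those seven have the seven highest results. The median of all 39 is the 20th value from the bottom, and without them it falls between the 16th and 17th. That is a move of three or four places. With widely spread IgG values, it might lower 4,000 AU/mL to roughly 2,500 to 3,500, with inhibition also slipping somewhat but probably staying high. The exact figures depend on your distribution, but either version describes a substantial response.

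The positivity count is similarly secure. If all seven remain positive, 29 of the 32 initially negative patients have seroconverted, which is 91%, against 92% positive overall. Those 29 rises would make the signed-rank test highly significant on their own. A few earlier infections might escape baseline detection because antibody has waned, but it would take many to account for this pattern.

I would therefore read the result as showing that most of these patients mount a clear antibody response to two doses despite cancer treatment, with antibodies that block spike binding to ACE2 in your surrogate neutralization assay. Report the whole-cohort medians with interquartile ranges, give seroconversion as 29 of 32, and show the baseline-negative medians alongside, which answers your colleague using data you will already have. The three patients who remain negative should be described individually, including their treatment regimens.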